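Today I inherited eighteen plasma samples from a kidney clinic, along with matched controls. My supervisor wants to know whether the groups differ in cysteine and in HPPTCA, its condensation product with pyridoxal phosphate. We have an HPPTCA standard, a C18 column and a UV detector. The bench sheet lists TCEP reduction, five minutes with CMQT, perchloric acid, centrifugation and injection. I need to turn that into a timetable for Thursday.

The peaks I will measure arise from two reactions running at different speeds. Reduced cysteine reacts with CMQT in minutes at pH 7.4. HPPTCA has its sulfur tied up in a ring and reacts with the spare CMQT only after I add acid, presumably through ring opening. That second signal needs around five hours at room temperature to reach full height.

My instinct with an unstable analyte is to cool it and hurry. Here that would sacrifice much of the signal, and steady cysteine peaks would give me no warning. If I ran controls first, I could even create an apparent excess in the patients.

I'll therefore acidify everything, calibrators included, by ten and leave it on the bench until three, without neutralizing or extracting anything. Then I'll spin and start the sequence at 355 nm. An overnight queue is fine because the derivative persists for at least two days.

Only one laboratory's timings support this schedule. On Tuesday I'll inject a spiked preparation hourly, then repeat it on Wednesday, and lengthen Thursday's wait if needed.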